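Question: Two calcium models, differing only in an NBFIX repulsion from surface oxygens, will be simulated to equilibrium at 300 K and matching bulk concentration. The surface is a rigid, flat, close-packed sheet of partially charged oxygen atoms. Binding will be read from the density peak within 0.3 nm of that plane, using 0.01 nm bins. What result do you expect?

Model answer: Unequal depletion of the solution might distort the comparison, but bulk concentrations are matched. Position is standing in for attachment, which misleads when attached and neighbouring material give the same signal. Antibodies selected on cultured cells, for example, may really grip the matrix beside them. In phosphatidylcholine bilayers, hydrated and coordinated calcium share a depth, so profiles can conceal the contacts lost with NBFIX.

That ambiguity requires water and binding sites to intermingle, and this sheet admits no water. An ion that keeps its whole hydration shell must sit farther out than one touching the oxygens, so height identifies contact. Integrate the peak as planned, and expect it to be smaller with the added repulsion.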